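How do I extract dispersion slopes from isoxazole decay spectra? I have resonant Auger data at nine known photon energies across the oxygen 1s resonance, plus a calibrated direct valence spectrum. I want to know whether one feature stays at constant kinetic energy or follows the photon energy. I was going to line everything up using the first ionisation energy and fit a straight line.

Choose your reference by shape stability before fitting. Resonant excitation can redistribute vibrational intensity until the first origin is unidentifiable. Misassigning it introduces photon-dependent errors, potentially tenths of an eV, which masquerade as dispersion.

Overlay the isolated participator bands on your direct spectrum at matched resolution, at all nine energies. Use a distinct peak in whichever changes least, even if broader. Add hν − BE_ref − KE_ref to each axis, using that peak's direct binding energy and observed kinetic energy. Then fit. This approach is lightly tested, so check that the corrections don't mirror absorption.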